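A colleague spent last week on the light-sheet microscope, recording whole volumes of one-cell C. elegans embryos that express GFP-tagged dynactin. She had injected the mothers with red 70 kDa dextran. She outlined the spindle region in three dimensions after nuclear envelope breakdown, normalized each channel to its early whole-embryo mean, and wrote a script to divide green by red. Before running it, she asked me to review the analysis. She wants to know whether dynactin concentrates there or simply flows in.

Run as written, the script could report passive entry for a protein that really concentrates. Dextran itself gathers in the worm spindle region after envelope breakdown, whichever microscope records it. If protein and dextran were each enriched 1.5-fold, their quotient would be one. Another dextran size is unlikely to help, because different sizes gather at nearly the same time.

I would keep her outlines and change the polymer. She should inject nonreactive rhodamine-labeled polyethylene glycol (PEG), large enough to stay outside intact pronuclei, and wait at least three hours. Evidence that PEG stays unenriched is limited, so she should first confirm that its spindle-to-cytoplasm ratio settles near one, as free GFP should in separate embryos.

For each channel, she can then calculate N as mean spindle intensity, with centrosomes masked, divided by the early embryo mean. Once PEG plateaus, E = N_dynactin/N_PEG. She should report both N and E, which ought to be close. An E above one supports enrichment beyond passive entry, although it does not establish specific binding.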